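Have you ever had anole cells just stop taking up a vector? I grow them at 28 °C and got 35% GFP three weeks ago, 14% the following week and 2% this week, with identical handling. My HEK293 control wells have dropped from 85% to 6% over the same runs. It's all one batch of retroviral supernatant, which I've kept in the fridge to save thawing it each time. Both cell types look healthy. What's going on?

Your virus has almost certainly decayed in the fridge. Retroviral particles lose infectivity over days at 4 °C, so a large drop over several weeks is expected. The HEK293 wells are the giveaway, because two healthy cell types declining together points to the supernatant they share.

I'd replace the batch, since adding more won't usefully make up for that much loss.

- Harvest fresh supernatant at 48 and 72 hours after transfection, clear it with a brief spin and pass it through a 0.45 µm PES or cellulose acetate filter. Avoid nitrocellulose, which binds virus.
- Refrigerate only what you'll use within two or three days.
- Freeze the rest at −80 °C in single-use aliquots. One thaw costs some titre, but the loss is similar each time, so runs stay comparable.
- Thaw each aliquot quickly just before use, and don't refreeze it.
- Titre a thawed aliquot on HEK293 cells, so that the figure reflects what you'll actually be adding.

To confirm the cause, run the old batch alongside fresh virus on both cell types, or use an original frozen aliquot if you have one. Fresh virus of similar titre should bring you back to roughly 85% and 35%. If it also fails on HEK293, check the producer transfection and make up fresh polybrene, if you use it.

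If this is an MLV-type vector, it needs dividing cells, so keep the anole cultures at 30 to 50% confluence when you add it. Give them four or five days before scoring GFP, as expression can build more slowly at 28 °C.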